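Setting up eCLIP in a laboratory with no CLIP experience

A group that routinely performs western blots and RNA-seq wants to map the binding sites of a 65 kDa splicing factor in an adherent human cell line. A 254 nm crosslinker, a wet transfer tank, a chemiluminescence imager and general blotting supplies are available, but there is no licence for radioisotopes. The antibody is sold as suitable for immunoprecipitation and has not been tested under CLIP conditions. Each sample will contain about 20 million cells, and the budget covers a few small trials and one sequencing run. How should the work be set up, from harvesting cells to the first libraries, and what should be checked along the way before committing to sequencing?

Use the published single-end eCLIP (seCLIP) protocol, with biotin labelling to visualise the RNA. Spend the trials on the antibody and RNase dose, ideally alongside a proven antibody against PTBP1 or RBFOX2.

Rinse cells at about 80% confluence with cold PBS and irradiate on ice, lid off, at 400 mJ/cm². Scrape, pellet and snap freeze, banking spare and non-irradiated pellets. Lyse each in 1 mL, sonicate, and digest with DNase and RNase I for five minutes at 37 °C. Immunoprecipitate overnight at 4 °C with 10 µg antibody on 125 µL magnetic beads, saving 2% as input before washing.

First, check by western that the protein survives the 1 M salt washes and is absent from an IgG control. A light-chain-specific secondary keeps heavy chain from obscuring it. If recovery is poor, try another antibody, then a tag expressed near endogenous levels.

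Next, compare roughly 10, 40 and 200 units of RNase I per mL, including minus-UV and IgG controls. Dephosphorylate, ligate pCp-biotin on the beads, run a Bis-Tris gel, transfer to nitrocellulose and detect with streptavidin-HRP. Look for a UV-dependent smear that collapses towards 65 kDa with high RNase, and choose a dose that leaves it extending about 75 kDa higher. Strong bands elsewhere suggest co-purifying proteins. Keep buffers and trays RNase-free, separate from routine blotting.

Run these trials on the nitrocellulose you will use for libraries, since some products retain non-crosslinked RNA. Faint minus-UV signal is usually tolerable, but above roughly a fifth of the plus-UV signal, check crosslinking and washes and try another membrane. Some membranes also carry RNA of their own, so look for foreign sequences in the input reads later.

For libraries, take two biological replicates and ligate the RNA adapter in place of biotin. Cut 65 to 140 kDa from both IP and input lanes, guided by a parallel western, and release the RNA with proteinase K. Ligate the adapter to the input RNA, then reverse transcribe everything, add the UMI adapter and set the PCR cycles by qPCR.

Sequence when IP libraries need about 18 cycles or fewer, amplify well ahead of the minus-UV control, and run at roughly 175 to 350 bp without adapter dimer. Aim for 20 to 30 million reads per IP and input.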